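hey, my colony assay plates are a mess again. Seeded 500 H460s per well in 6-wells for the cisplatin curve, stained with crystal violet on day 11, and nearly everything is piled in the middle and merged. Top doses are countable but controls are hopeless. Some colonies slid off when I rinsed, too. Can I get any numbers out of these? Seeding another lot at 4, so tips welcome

You can probably rescue rough numbers, but without countable controls you can't calculate reliable surviving fractions. Scan the plates and measure stained area with the ColonyArea plugin in ImageJ, leaving out wells that lost colonies. Area mixes colony size with number, and merged controls will make survival look too high, so use it just to choose doses.

The central pile most likely comes from swirling. Today, make a good single-cell suspension, dilute it to its final concentration and add 2 to 3 mL per well. Slide the plate front to back and side to side, then leave it on a level bench for 15 to 20 minutes before incubating. Check the spread under the microscope. If it's even then but central tomorrow, suspect incubator vibration.

Eleven days is also long for H460s. I'd seed 150 to 200 for controls and low doses, 500 for the middle, and keep 500 at the top unless counts were low, in which case use 1,000 to 2,000. Run triplicates, with an extra control set at 100 as insurance. Look from day 6, and stop when control colonies exceed 50 cells but are still separate, usually around days 7 to 9.

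Big colonies peel easily, especially if underfixed. Rinse gently with PBS down the wall, fix in methanol for 15 minutes, and stain with 0.5% crystal violet for 20 to 30 minutes. Wash by dipping the plates in a tub of water, away from the running tap.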